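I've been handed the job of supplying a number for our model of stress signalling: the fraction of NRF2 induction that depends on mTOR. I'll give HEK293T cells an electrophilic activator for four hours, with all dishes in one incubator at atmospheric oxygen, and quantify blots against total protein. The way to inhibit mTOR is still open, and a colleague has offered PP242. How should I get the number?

Most people would worry that low oxygen blunts induction, but my dishes all share the same ordinary air supply.

What concerns me more is turning a drug's effect into a target's share. Whatever else the drug perturbs gets counted too, provided that it moves the readout. In autophagy imaging, a long lysosomal block can change spot counts in mutants that have no autophagy, possibly through side effects, so the drug-induced difference isn't purely recycling.

If I accept the PP242 and it also impairs another route to NRF2, my fraction will be too large. The model could acquire a strong link where none exists.

That is a real possibility, since PP242 can abolish induction in this line while Torin1, rapamycin and starvation preserve it. An off-target action is the likeliest explanation, and I can't infer mTORC1 dependence from NRF2's instability. Other groups' findings conflict, so I need my own comparison.

I'll set vehicle beside PP242, 250 nM Torin1, 20–100 nM rapamycin and starvation, measuring induction as NRF2 with activator minus NRF2 without. I'll titrate the two active-site inhibitors to equivalent phospho-S6K and phospho-4E-BP1 suppression. If only PP242 reduces induction, I'll report no detectable mTOR contribution under these conditions. If both do, I'll give the modellers a provisional fraction and confirm it genetically.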